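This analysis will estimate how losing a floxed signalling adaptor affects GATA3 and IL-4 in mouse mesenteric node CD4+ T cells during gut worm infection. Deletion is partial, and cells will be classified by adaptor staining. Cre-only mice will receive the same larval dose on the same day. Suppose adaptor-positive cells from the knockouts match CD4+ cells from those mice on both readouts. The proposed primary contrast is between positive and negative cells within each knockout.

The within-mouse contrast is appropriate. It would be unsafe if the cells retaining the protein were themselves impaired, as they are in the mesenteric nodes of Bcl11b dLck-iCre mice infected with Heligmosomoides polygyrus bakeri, where their likeness to deleted cells conceals an intrinsic defect. Here, agreement with equally infected control animals shows that the adaptor-positive cells respond normally for GATA3 and IL-4. We will therefore use them as internal controls for those two readouts and analyse the paired differences, with each mouse as one replicate.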